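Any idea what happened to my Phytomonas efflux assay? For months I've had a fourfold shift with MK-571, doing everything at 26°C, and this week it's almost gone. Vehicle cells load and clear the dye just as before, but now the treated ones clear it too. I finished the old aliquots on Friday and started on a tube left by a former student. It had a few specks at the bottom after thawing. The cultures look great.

My bet is the inherited tube. Your vehicle cells behave as before and the effect vanished when the stock changed, so the cells are probably getting much less active MK-571. The specks suggest precipitation, which is common once DMSO has absorbed water through repeated opening. The compound may also have degraded, or the concentration or solvent may differ from yours.

Make a fresh stock from powder, say 10 mM in anhydrous DMSO, or whatever matches your old recipe. Check whether you have the sodium salt or free acid, since their molecular weights and solubilities differ. Then run vehicle, fresh stock and the suspect stock side by side on one culture, with matched solvent. Include half and twice your usual dose of the fresh material. If the fourfold shift returns, bin the old tube and repeat this week's experiments.

If you have to wait for powder, warm the tube to 37°C for five to ten minutes, then vortex and sonicate briefly. Recovery of activity as the specks dissolve would point to precipitation, although I still wouldn't use that tube for data you intend to publish. The student's notebook may settle what went into it.

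Should fresh stock fail too, check whether the assay medium changed, particularly its serum or BSA content, because protein binds MK-571 and lowers the free concentration. Confirm that inhibitor is present during the washes and efflux period as well as loading. Only after that would I thaw an earlier passage of cells.

Store the new stock in tightly capped, single-use aliquots at −20°C or below, protected from light, and let each reach room temperature before opening. Keep a couple back so that you can test the next batch against one you trust.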